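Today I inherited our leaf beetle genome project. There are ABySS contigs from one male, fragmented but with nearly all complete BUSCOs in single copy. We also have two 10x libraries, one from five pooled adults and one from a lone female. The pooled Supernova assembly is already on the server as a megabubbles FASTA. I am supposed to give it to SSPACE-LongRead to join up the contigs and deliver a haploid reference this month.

My first concern is the guide. Megabubbles output contains both haplotypes of phased regions, and the scaffolder can install those alleles as separate loci. Clean contigs will not protect me, so I would expect many or most complete BUSCOs to come out falsely duplicated. Five animals probably make it worse, and I do not know whether re-exporting the pool would rescue it.

I will assemble the lone female instead, export with `--style=pseudohap2`, and take just one of the two files.

That file still has to earn my trust, because extra allelic copies can survive in it. I will count duplicated BUSCOs, map her reads back to look for stretches at half the usual depth, and compare its length, omitting scaffolds under 250 bp, with a k-mer size estimate from her reads. If these point to haplotigs, I will run Purge Haplotigs and measure everything again, including completeness. Duplicates that each have full depth may be real, so they stay.

Only then will I scaffold. Comparing BUSCO results and length before and after will tell me whether that step added copies.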